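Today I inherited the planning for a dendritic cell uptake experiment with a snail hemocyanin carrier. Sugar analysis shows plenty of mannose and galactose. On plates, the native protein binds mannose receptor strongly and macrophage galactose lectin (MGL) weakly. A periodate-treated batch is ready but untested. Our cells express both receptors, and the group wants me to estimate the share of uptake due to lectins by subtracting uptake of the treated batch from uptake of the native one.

That subtraction assumes both receptors lose their ligands, so I need a prediction for each. Mannose receptor binding should fall as exposed mannose is oxidized. MGL binding I expect to rise. Galactose is plentiful yet poorly recognized, and periodate spares residues without vicinal diols, including 3-substituted galactose. Damaging the outer sugars may expose them. That explanation is unproven, and our batch could behave differently, so plates come before cells.

I will test both receptors against native, mock-treated and PNGase F-digested carrier, plus a periodate dose series. The digest may leave MGL binding unchanged, since O-glycans and N-glycans with core α1-3 fucose remain. If oxidation produces a gain, I will reduce residual aldehydes, check that EDTA and GalNAc suppress it, and try MGL on an oxidized nonbinding glycoprotein.

A real gain could let extra MGL uptake hide lost mannose receptor uptake, making the subtraction misleading or even negative. I will propose blocking each receptor during uptake of the native carrier, and label the treated batch as partially modified.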